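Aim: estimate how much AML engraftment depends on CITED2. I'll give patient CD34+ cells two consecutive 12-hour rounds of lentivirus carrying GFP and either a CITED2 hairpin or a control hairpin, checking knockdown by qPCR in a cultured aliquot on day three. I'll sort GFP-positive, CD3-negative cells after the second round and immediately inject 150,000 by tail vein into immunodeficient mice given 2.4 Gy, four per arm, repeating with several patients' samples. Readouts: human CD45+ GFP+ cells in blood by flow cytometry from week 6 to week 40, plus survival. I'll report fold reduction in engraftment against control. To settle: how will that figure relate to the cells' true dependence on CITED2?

The obvious reading is that fold reduction measures dependence directly, since only GFP-positive cells are counted and knockdown is confirmed.

But GFP reports the vector's presence, and day-three qPCR gives only an early population average. Knockdown will vary with integration site and copy number, and some green cells will retain plenty of CITED2. If the gene matters, those are the cells that will build the graft. Few of the 150,000 initiate leukemia, and 40 weeks allows one or two escaping clones to dominate. For illustration, if a tenth escape, even absolute dependence could appear as only about a tenfold reduction, shrinking further as control grafts plateau. The control arm faces no equivalent selection, so this doesn't cancel.

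I'll measure CITED2 in human GFP-positive cells recovered from both arms, report the whole time course, and use a second hairpin to check for off-target toxicity. Restored expression in the grafts would indicate escape.

Provided the effect is on target, the fold reduction will probably understate true dependence, especially at late times, and I'll report it as a lower bound.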